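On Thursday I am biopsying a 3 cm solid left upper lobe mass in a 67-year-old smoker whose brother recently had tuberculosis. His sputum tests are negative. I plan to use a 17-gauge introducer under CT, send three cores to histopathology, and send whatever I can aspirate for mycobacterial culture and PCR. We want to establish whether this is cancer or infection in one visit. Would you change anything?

Put part of that aspirate in formalin for a cell block, even if the cores look excellent. Draw it after coring, with a 10 mL syringe directly on the introducer just before you withdraw, and set aside the unfixed culture and PCR portions first.

Cores outperform blocks, but blocks pick up some tumors that cores miss, a chance you lose if microbiology gets everything. Expect perhaps half as many missed cancers, although the evidence is retrospective and worth auditing locally. Malignancy in either counts, and a mass that remains suspicious needs pursuing even if tuberculosis is confirmed.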